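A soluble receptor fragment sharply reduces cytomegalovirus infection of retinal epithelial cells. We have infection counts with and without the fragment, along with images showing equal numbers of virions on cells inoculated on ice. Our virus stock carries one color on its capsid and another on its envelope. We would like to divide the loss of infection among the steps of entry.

Follow a virion. It tethers with probability t, becomes stably held with probability s, and then penetrates with probability p. Delivery is proportional to t × s × p.

Counts on ice may reflect little beyond t. Equal counts therefore leave both s and p free: the fragment could halve s unnoticed, and we would wrongly charge that loss to p.

Particles retained at 37°C reflect t × s, so we must measure them. Add pretreated virus to warm cells for 20 minutes, substitute medium containing the same treatment, and fix 100 minutes later. Count surface and internal particles together, without protease stripping. The fraction of capsids lacking envelope signal estimates p.

Dividing treated values by control values gives A for particles per cell and P for penetrated fraction. Hence relative delivery ≈ A × P. With t unchanged, low A points to stable attachment, and low P points to penetration.

This derivation assumes negligible degradation, which an early time course helps test. The staged explanation is plausible but unproven, and how widely it applies is unknown.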